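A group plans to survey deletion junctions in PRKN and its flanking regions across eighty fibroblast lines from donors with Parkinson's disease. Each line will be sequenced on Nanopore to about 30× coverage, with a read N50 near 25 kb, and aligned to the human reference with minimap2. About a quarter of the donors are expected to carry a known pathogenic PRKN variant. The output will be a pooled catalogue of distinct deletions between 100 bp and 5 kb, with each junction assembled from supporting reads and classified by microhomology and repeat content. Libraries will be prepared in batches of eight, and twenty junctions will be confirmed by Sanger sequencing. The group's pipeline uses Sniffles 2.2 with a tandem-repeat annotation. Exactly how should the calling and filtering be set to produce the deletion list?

Your coverage and read length suit this size range. A heterozygous deletion should have about 30/2 = 15 supporting reads, so ordinary germline calling is adequate. Mosaic mode would admit noise and possibly culture-acquired events. Many pathogenic PRKN deletions exceed 5 kb, so their absence would not indicate failure.

Tandem repeats can scatter one event across several positions, but your annotation reduces that. Merging could collapse neighbouring junctions, but assembling them lets you deduplicate by sequence.

The harder problem is what a deletion call means. It says only that the donor lacks sequence present in the reference. Where the reference carries a polymorphic Alu or other retrotransposon insertion, a donor with the ancestral empty site gets a convincing deletion call although nothing was deleted. The target-site duplication then looks like junction microhomology. Such calls would pass quality filters and Sanger confirmation, and could distort both of your classifications.

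I would therefore run each line with --reference, --tandem-repeats, --minsvlen 50, --minsupport 4, --mapq 20 and --output-rnames, leaving mosaic mode off. Keep PASS deletions within your interval, assemble their junctions, apply the 100 bp to 5 kb limits to the assembled lengths, and collapse equivalent alleles after left-alignment. Retain singletons, and apply no population-frequency cutoff, since genuine deletions can be common.

Before classifying, separate out calls whose missing sequence is essentially one retrotransposon insertion with a poly(A) tail and target-site duplication, confirming the ancestral empty site against chimpanzee. Do not exclude calls merely for overlapping repeats, because that would discard real Alu-mediated deletions, which leave a hybrid element. Also label pure tandem-repeat length changes separately, since they have no unique junction.

I am confident that this distinction matters in principle, though the number of affected calls at PRKN is uncertain. The exact support threshold should matter much less.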